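Why would adding something to a clean mixture make an assay more truthful? In nuclear import assays on opened cells, cargo protein clings to leftover cytoplasm, making the nuclei look poor at collecting it. A trace of detergent, too little to breach the nuclei, cuts down the clinging.

My other reading concerned an enzyme that rejoins sugar chains. It looks sluggish on cellulose, probably because it gets stranded on the fibres, and a few percent of albumin raises its activity greatly. In both cases an additive seems to keep a scarce molecule off an abundant surface.

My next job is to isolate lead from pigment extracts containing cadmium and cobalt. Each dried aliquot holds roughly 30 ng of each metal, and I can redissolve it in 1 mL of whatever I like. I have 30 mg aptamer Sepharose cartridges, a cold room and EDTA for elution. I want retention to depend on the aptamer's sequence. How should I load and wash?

Nanograms of solute will face milligrams of solid, where sheer numbers make weak sites count. The metals are my cargo, and the DNA backbone and beads are my cytoplasm or cellulose. If I minimised salt to spare the aptamer competition, I'd collect all three metals and mistake the lead yield for recognition.

These sorbents bind divalent ions indiscriminately in dilute media, so I need an additive too. The analogy can't choose it, but magnesium is known to work, probably by occupying the stray sites. I'll condition and load in 5 mM MgCl₂, pH 6.0, and wash with 5 mL, all at 4 °C. I expect roughly 80% of the lead back with little cadmium or cobalt, and about 10% from a poly-T control.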